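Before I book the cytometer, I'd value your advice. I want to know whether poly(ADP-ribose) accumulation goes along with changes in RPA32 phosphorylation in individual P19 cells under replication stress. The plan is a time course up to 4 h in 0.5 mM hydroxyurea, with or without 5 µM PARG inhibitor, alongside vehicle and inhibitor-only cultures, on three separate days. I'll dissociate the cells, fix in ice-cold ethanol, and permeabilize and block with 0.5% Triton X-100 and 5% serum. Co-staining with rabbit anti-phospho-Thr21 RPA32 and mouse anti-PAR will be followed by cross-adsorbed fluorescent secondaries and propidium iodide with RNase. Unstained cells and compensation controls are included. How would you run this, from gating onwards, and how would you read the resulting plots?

Your readout depends on preserving PAR, which turns over within minutes. Keep dissociation brief, maintain the treatments during harvest, and chill and fix promptly. Expect weak PAR without the inhibitor.

Could PAR-bound antibodies mask phospho-RPA32? They would have to cover a substantial fraction of its epitopes, and sharing a fork does not imply such close contact along extended RPA filaments. That is unlikely, and omitting anti-PAR from one combination-treated aliquot checks it cheaply.

I would run it as planned. Exclude debris, select singlets by PI area versus width, set sub-G1 events aside, and gate G1, S and G2/M. Use fixed settings, secondary-only samples for background, and vehicle cells to define elevated signal. Plot PAR against phospho-RPA32 within S phase, including its earliest part, since shared cell-cycle dependence could otherwise create a correlation. Report quadrant fractions and median phospho-RPA32 across PAR bins for each time and day.

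Hydroxyurea should raise phospho-RPA32, while inhibitor alone should raise S-phase PAR, so compare the combination with both. A double-positive diagonal means the responses coincide. PAR-high, phospho-low cells at matched DNA content mean that PAR accumulation accompanies reduced phosphorylation, although this alone does not establish the mechanism.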